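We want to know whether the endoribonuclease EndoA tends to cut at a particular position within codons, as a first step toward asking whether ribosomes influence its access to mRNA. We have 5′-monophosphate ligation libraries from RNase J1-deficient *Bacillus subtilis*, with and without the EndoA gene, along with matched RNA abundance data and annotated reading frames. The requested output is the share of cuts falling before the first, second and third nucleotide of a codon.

A ligation read marks where a monophosphate was exposed, which can happen after the original cut. Let c be the first nucleotide after cleavage, with coordinates increasing along the transcript.

EndoA leaves a hydroxyl at c, so that position yields essentially no reads. In cells without RNase J1, an unidentified activity removes nucleotides c and c + 1, leaving a monophosphate. The first peak is therefore at p = c + 2, which gives c = p − 2.

If the coding sequence begins at s, the cut precedes codon position ((p − 2 − s) mod 3) + 1. Omitting the subtraction misclassifies every trimmed site. A cut before the first position would appear to precede the third.

Trimming can recur, giving peaks at c + 4 or beyond and scattering one cut across frames. Therefore, select clusters that depend on EndoA after normalizing to local abundance, correct the most upstream peak, and count each cut once. Check c against the EndoA recognition motif, and settle ambiguous clusters with a kinase-treated library, which should recover c itself. Then calculate the three shares.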